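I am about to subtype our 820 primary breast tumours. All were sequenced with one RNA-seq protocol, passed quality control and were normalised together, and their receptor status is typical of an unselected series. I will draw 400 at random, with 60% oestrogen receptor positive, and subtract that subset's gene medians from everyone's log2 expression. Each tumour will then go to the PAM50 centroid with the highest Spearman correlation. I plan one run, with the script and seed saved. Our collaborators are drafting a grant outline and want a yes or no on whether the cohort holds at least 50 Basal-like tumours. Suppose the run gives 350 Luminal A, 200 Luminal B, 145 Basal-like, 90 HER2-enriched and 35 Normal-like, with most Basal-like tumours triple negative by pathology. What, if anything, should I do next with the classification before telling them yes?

For your answer to be wrong, at least 96 of the 145 Basal-like calls would have to be mistaken, about two in every three. That would take a systematic fault, since a scattering of borderline tumours could not do it.

The likeliest source of such a fault in PAM50 is the centring. Each tumour is judged relative to the gene medians, so a reference group with an unusual receptor mix shifts everyone's calls. Your subset is 60% oestrogen receptor positive, which is reasonably close to the balance behind the centroids, so you have already dealt with that. The centroids did come from microarrays, but gene centring and rank correlation absorb much of the platform difference. With one protocol and joint normalisation, there is also no evident technical split that could manufacture a large false class.

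Could you have been unlucky in the draw? Medians from 400 of 820 tumours will move very little between seeds. Another run would swap some labels, particularly between Luminal A and Luminal B, which lie along a continuum of proliferation. Basal-like tumours are the most distinct group, with low expression of the oestrogen receptor programme and high expression of basal keratins and proliferation genes. Small shifts in the medians might move a handful of them, but nowhere near 96.

The result also agrees with evidence from outside the classifier. Your 145 tumours make up about 18% of the cohort, an ordinary share for an unselected series, whereas fewer than 50 would mean about 6% or less. Most are triple negative by pathology, too. The two categories do not overlap perfectly, but that gives you more than 70 tumours in which expression and pathology point the same way, already above the number required.

I would do nothing further to the classification for this question. The exact count is somewhat dependent on method, but I am as sure as one reasonably can be that it exceeds 50. Tell them yes, with roughly 145 Basal-like tumours by PAM50.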